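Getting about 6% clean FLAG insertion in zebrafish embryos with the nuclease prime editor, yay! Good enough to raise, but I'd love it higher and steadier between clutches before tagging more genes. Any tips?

That's respectable for FLAG, so do raise them! I'd work on delivery first, as it's the usual source of variation.

1. Inject a measured 1 nl into the cell within about 20 minutes of fertilisation, using single-use aliquots of one editor batch.
2. Split a clutch between 28.5°C and 32°C for the first day, since warmth can help editing, and watch survival.
3. Use end-protected guides. Refolding by heating and slow cooling is easy to try, but may not help.
4. If your guide lacks a homology arm, test one of about 13 bases. Arms favour exact junctions, though the gain is less certain at FLAG length. An abasic spacer reduces scaffold insertions but is unlikely to add clean ones in embryos.
5. For each new gene, compare two spacers and primer binding sites of about 10 and 13 bases. If junctions are still messy, try homology arms of 10 to 20 bases.

Compare about ten embryos individually per condition across two clutches, with your current mix as the control, so a lucky clutch doesn't fool you.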